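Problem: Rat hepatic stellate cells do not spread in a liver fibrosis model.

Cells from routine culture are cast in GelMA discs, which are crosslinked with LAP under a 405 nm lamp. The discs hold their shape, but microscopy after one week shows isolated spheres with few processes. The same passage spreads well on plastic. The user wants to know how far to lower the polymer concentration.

Blaming confinement could mean reformulating a gel around dead cells. Even mild illumination of LAP can kill pancreatic stellate cells, likely through radicals, and hepatic cells may share this sensitivity.

First, check the discs by live/dead staining. If death is substantial, incubate fresh cultures for two hours at 37 °C in medium with 5 mM neutralized N-acetylcysteine. Rinse three times with PBS, detach, and encapsulate promptly. Loading the antioxidant beforehand lets the gel still set. Protection is partial and needs confirming in liver cells, so compare viability and day 7 networks with and without pretreatment.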